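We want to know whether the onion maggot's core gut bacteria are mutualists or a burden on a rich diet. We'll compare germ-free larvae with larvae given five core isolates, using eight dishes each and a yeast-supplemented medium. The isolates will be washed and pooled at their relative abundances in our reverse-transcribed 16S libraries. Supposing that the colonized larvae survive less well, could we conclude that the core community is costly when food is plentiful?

Your claim would be about a natural community, but your test uses a replica whose proportions come from molecules rather than cells. Where the number of molecules per cell differs among members, such a replica can have all the right names and quite the wrong balance. Its effects needn't be those of the original.

Your libraries reflect rRNA, which can overstate the dominant genus, understate its companions, or elevate a different taxon. In onion maggots, that can be enough to reverse the outcome. Strains that sustain larvae at DNA-based ratios can give poorer survival than germ-free rearing at RNA-based ratios. Your result would show that this particular mixture is harmful on this diet, but you might be calling mutualists a burden because of how you pooled them.

Use DNA as the default for the recipe. Survey replicate gut pools, express each member's mean abundance as a fraction of the five combined, and pool cultures of equal viable density accordingly. Differences between RNA and DNA profiles aren't consistent across labs, so check whether they matter here by keeping your RNA-based mixture as an extra treatment. Add a natural-community control too, record weight as well as survival, and culture survivors' guts. You would have good grounds for claiming a cost if both the natural community and the DNA-based mixture fell below the germ-free larvae.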